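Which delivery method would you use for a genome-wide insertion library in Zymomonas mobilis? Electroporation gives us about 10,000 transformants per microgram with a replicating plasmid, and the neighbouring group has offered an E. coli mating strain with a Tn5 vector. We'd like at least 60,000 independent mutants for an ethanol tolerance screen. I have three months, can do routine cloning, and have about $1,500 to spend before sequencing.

I'd take the mating strain. Tn5 delivery by conjugation has produced genome-wide Zymomonas libraries, and scales cheaply. With only 10,000 transformants per microgram from a replicating plasmid, an electroporated suicide vector would give very few insertions.

Check that the vector can't replicate in Zymomonas, and use a DAP-requiring donor such as WM3064 if possible. Test your selection first, because Zymomonas tolerates several antibiotics. For kanamycin, try 100 to 300 µg/ml against a dense inoculum.

Wash log-phase cultures, mix at donor to recipient ratios of 1:1 and 3:1, and mate on filters at 30 °C for six hours or overnight, on rich glucose medium plus DAP. Select without DAP for three to four days, including each parent alone. Check about 20 colonies for insertions and loss of backbone, then pool enough separate matings for 80,000 to 100,000 colonies to allow for siblings. Freeze single-use aliquots in glycerol. This should take four to six weeks and a few hundred dollars.

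If the pilot yields poorly, suspect restriction and try a restriction-deficient recipient, if that suits your screen. Commercial Tn5 transposomes with a type I restriction inhibitor are the fallback, but test one reaction before spending more of your budget.

Zymomonas can carry multiple chromosome copies, so some mutants retain a wild-type allele. Maintain selection, and confirm ethanol hits with clean deletions.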